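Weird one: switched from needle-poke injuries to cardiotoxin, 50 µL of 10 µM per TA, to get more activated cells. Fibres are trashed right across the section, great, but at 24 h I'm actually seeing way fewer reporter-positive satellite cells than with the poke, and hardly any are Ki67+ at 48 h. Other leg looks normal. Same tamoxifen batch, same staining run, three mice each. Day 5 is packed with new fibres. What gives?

Most likely it's the volume. Cardiotoxin injury kills satellite cells as well as fibres, and 50 µL in a TA kills many and delays the survivors' division. A poke leaves them beside healthy, perfused tissue. The survivors largely catch up by about day 4, so good regeneration at day 5 fits with heavy early loss.

Check your existing slides for reporter and Ki67 at the rim versus the core, and at other levels along the muscle. Reporter-positive new fibres at day 5 would confirm that labelled cells did the rebuilding. Add Pax7/MyoD and laminin staining in case necrotic background is hiding cells.

If you need 24 to 48 hours, pilot 10 µL of toxin along the muscle's length, or multiple pokes. Even then, expect some loss and only a minority Ki67+, so compare absolute counts with the other leg and check for uninjured patches. For plenty of activated cells at 50 µL, harvest at about 96 hours, with EdU two to four hours beforehand.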